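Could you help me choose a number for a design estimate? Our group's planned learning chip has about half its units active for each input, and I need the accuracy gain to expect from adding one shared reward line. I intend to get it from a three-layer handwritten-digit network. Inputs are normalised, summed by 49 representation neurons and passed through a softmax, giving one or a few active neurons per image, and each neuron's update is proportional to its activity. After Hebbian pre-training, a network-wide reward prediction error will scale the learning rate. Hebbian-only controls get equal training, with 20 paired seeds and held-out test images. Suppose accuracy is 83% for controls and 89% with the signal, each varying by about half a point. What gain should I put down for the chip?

With 20 paired seeds and half a point of scatter, the six-point gain would be solid for the network you simulated. Whether it carries over depends on how a single shared signal reaches the units that deserve it.

In your model, the softmax does that job. Only one or a few of the 49 neurons are active, and updates are proportional to activity, so the reward error effectively addresses just the neurons responsible for that image's outcome. On the chip, the equivalent of about 25 neurons would receive the same modulation together, whether they helped or hurt. Each unit's useful feedback would be mixed with the consequences of many others, and co-active units would be pulled towards the same inputs, making specialisation harder.

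That is roughly a tenfold difference in the very property your learning rule relies on. Your controls share the sparse competition, but that only establishes that reward helps when activity is sparse. I would expect a smaller benefit on the chip, possibly none, although these results cannot say how much smaller.

Rerun both arms with the chip's activation rule and about half the units active, retuning the learning rate for each and keeping the paired seeds. A few intermediate activity levels would also show whether adding inhibition to the chip is worthwhile.

Don't put down six points. List the gain as undetermined, budget for none for now, and use the difference from the half-active simulation once you have it.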